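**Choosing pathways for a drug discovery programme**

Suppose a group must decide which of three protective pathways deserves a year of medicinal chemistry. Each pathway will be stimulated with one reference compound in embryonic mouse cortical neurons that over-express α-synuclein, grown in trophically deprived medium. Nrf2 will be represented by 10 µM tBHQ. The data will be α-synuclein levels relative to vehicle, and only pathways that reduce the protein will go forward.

This design would discard Nrf2 although the pathway works. Cortical neurons in such cultures repress Nrf2 epigenetically. Trichostatin A (TSA) lifts the repression, but even then 10 µM tBHQ produces no detectable fall in α-synuclein. Whether the stress it causes or insufficient activation is responsible remains unresolved.

Represent Nrf2 instead by 1 µM TSA for 8 hours followed by 250 nM CDDO-TFEA for 24 hours. This sequence lowers α-synuclein through Nrf2, whereas neither drug does so alone. Include each drug singly, and repeat the combination in Nrf2-knockout neurons.

Before ranking anything, verify that TSA raises Nrf2 mRNA, using a 16-hour exposure, and that the pair induces Hmox1 and Nqo1. These checks need astrocyte-free cultures, since responding astrocytes can conceal unresponsive neurons. Measure survival and the stress gene Jun there too, because tolerance of the combination has not been established.

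Base the funding decision on α-synuclein in the TSA and CDDO-TFEA arm. If it falls and the neurons stay healthy, Nrf2 belongs on the shortlist.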